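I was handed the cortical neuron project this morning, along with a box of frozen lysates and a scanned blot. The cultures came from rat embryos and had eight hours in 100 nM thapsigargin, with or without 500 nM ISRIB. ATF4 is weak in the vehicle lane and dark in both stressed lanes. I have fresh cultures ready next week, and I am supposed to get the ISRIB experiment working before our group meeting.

Most people would order fresh ISRIB and repeat the blot. But I could get the same bands with perfect drug. At these doses, cortical neurons can hold on to ATF4 while their general translation partly returns, even though ATF4 falls in the non-neuronal cells beside them. It also falls in HEK293 cells, so I will test our tube there.

What I really lack is a translation measurement. After five hours of treatment, I will pulse with 50 µM homopropargylglycine for 30 minutes without methionine, click on a dye, and measure MAP2-positive cells, keeping a cycloheximide control. Matching coverslips will give me nuclear ATF4 by cell type. Then I can work out (stressor − stressor with drug)/(stressor − vehicle) for each. If translation moves and ATF4 hardly does, the drug is working.

Could I just switch to GSK2606414? It should erase most of the band, but inhibiting PERK would answer a different question. I will include it at 2 µM to show that ATF4 can fall. The literature here is thin and mixed, so my own controls must decide.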